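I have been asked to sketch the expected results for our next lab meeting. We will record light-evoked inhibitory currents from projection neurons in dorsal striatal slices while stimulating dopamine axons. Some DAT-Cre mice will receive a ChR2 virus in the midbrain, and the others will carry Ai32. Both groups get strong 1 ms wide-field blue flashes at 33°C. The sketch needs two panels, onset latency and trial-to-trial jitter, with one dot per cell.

I will draw the Ai32 latencies higher, since weaker expression presumably brings axons to threshold later. I am tempted to raise their jitter too, but a delay repeated on every sweep leaves the spread alone: SD(L + c) = SD(L), where L is latency and c is the delay. A strong flash should still fire these axons reliably. My jitter panel therefore gets two equally low, overlapping clouds. The evidence is limited and small differences remain possible, so I will check each cell's standard deviation of single-sweep onsets in our pilot recordings.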